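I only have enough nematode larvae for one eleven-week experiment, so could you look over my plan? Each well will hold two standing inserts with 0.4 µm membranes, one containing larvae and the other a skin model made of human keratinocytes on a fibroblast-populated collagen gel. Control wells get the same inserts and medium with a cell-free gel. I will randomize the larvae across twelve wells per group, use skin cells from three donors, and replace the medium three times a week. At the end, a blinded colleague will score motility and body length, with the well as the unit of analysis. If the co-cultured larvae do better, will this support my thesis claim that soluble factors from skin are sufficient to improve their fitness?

Your claim depends on nothing but medium passing between the inserts, and neither motility nor length tests that. With only one batch of larvae, can you afford to leave it unmeasured for eleven weeks?

Pore size suggests that you could, and nothing in your plan predicts a failure. Experimental evidence, however, suggests that fibroblasts sometimes leave a collagen tissue and reach the adjacent insert in roughly three weeks, embedding specimens that remain viable. How they arrive is unclear. The observations are sparse and other laboratories only partly agree, so treat this as a possibility to test. If it happened, your larvae might benefit from touching cells or matrix, and cell-free controls would not expose that.

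Keep your design, but use stably fluorescent fibroblasts and image the larval inserts weekly and before rinsing at harvest, analyzing the results with and without invaded wells. Also assign some larvae now to filtered conditioned medium and a matching control. Improvement in both clean wells and transferred medium would be good support, although failed transfer could simply reflect unstable factors.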